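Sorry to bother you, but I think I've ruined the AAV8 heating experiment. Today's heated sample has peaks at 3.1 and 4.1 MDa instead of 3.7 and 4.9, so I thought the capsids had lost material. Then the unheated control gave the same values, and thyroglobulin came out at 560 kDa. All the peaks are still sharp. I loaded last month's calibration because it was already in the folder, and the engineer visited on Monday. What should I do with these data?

Your experiment is almost certainly fine, and the old calibration is the likely culprit. Both AAV peaks and thyroglobulin (normally about 670 kDa) read 16% low. Heating cannot explain that shift in the controls, whereas an optical adjustment on Monday easily could.

Keep the original files and recalibrate, since the recorded contrasts are unaffected. Build a new calibration from today's thyroglobulin, using its 670 kDa peak and the 1,340 kDa peak if visible, and apply it to all today's recordings made with the same settings. As a quick check, multiplying by 670/560 gives 3.7 and 4.9 MDa, just as you expected.

Thyroglobulin is small compared with AAV, so confirm with a known empty capsid standard if you have one. If today's recording is unsuitable, run a fresh calibrant soon with identical settings and check that the unheated control reads correctly. Should it still read low, check the focus and acquisition mode, then ask the engineer what changed.

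Next, compare heated and control samples for empty and full fractions, low-mass material and total counts at equal dilution, resetting any fixed mass windows first. Heat damage often changes peak areas without moving the peaks, so you may still have an effect to find. Note the correction in your records, and run a calibrant at the start of each session.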